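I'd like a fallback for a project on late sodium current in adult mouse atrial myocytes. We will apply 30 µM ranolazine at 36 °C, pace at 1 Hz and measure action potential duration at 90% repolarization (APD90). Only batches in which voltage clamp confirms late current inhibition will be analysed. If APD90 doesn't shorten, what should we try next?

Most people would blame inactive drug, but your voltage-clamp criterion takes care of that.

I am more concerned that a single compound is your only probe of an outcome with many inputs. If it also disturbs a neighbouring process, you see the combined effect and attribute it to one target. The Notch inhibitor DAPT, for instance, can also weaken stimulated calcium entry in endothelial cells, by an unknown route, so Notch may get credit for responses that depend on calcium.

Your neighbouring processes include the outward currents that end the action potential. Weakening those would offset the shortening, so your error would run the other way, and you might abandon a current that matters. Raising the dose could make that worse.

In mouse ventricular cells, 30 µM ranolazine actually lengthens APD90 while inhibiting late current, although its familiar off-target, IKr, is negligible there. Block of other potassium currents is plausible but unproven. The more selective eleclazine shortens APD90 even in healthy ventricular cells.

Atrial cells have a different mix of channels, so this needs testing. Try 10 µM eleclazine next, confirm its block, and compare each cell's percentage change with ranolazine and time-matched vehicle groups. If both drugs inhibit late current but only eleclazine shortens APD90, suspect ranolazine's other targets and continue with eleclazine.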